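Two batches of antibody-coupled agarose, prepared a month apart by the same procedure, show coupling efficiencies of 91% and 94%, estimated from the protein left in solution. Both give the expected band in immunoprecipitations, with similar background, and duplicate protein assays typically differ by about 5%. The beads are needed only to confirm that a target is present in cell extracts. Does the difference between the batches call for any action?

No, the two batches are equivalent for your purpose. A gap of three percentage points is too small to matter, and it would be hard to read much into single estimates from an assay whose duplicates differ by about 5%. Even if the gap is real, it means only about 3% more antibody on one batch, which will not affect whether you detect a target.

The immunoprecipitations are the test that counts, and both batches give the expected band with similar background. Use them interchangeably, with the same bead volume and your usual negative control. There is no need to repeat the assays or the coupling.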